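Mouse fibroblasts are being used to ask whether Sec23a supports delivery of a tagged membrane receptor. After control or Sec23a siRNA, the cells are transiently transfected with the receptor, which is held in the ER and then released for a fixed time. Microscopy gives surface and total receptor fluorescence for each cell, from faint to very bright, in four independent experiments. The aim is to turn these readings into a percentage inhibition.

Suppose a cell holding load L delivers the smaller of fL, a fixed fraction, and C, its capacity. Transport, measured as background-corrected surface/total signal, then follows min(f, C/L). Knockdown lowers C, but Sec23b probably leaves enough for small loads, so pooled medians barely move.

Therefore keep the brightest cells. In each experiment, classify both conditions as low, medium or high by total fluorescence, with high starting at the control's 80th percentile. Report 100 × (1 − knockdown median / control median) for each class, making high the main comparison. This model and cutoff are provisional, so check that transport curves diverge as expression rises.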